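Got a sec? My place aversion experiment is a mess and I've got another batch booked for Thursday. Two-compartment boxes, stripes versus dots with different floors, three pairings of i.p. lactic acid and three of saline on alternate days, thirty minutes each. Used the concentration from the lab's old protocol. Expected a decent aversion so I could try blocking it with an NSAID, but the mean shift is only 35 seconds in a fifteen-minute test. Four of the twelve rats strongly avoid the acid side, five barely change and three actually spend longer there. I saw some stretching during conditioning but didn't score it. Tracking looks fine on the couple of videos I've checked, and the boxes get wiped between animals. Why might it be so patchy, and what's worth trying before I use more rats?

My best bet is weak or uneven acid exposure, with starting side preferences adding noise. Twelve rats can also scatter like this around a small true effect, so I wouldn't treat the four as a responder subgroup. In order, I'd check these:

1. The acid may be too weak or sometimes misplaced into gut or fat. Score stretching from any conditioning videos and plot it against each rat's shift. Little stretching overall suggests concentration, while stretching mainly in the avoiders suggests delivery or sensitivity. Make it fresh, allowing for stock being about 85 to 90%. A usual dose is 1.8% at 1 mL/kg, injected into the lower right abdomen.

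2. Side bias may be masking learning, especially with different floors. Plot shifts against pretest time and acid-paired compartment. If the avoiders share a floor, or rats that started low simply rose, suspect bias or regression to the mean. Habituate once, average two pretests, exclude rats spending over about 75% on one side, and counterbalance.

3. The discomfort may not line up with the compartment. Stretching usually peaks within the first 20 minutes, so place rats immediately after injection. If they stretched well but learned nothing, check for delays and for hunching or weight loss on saline days, which would suggest carryover and call for a lower concentration or longer gaps.

4. The test may dilute the effect. Reanalyze in five-minute bins, since avoidance can fade during the session, and look for rats that just settled in one corner.

I'd hold off on the NSAID on Thursday. Do those reanalyses first, and use the slot for habituation and pretests. Then pilot the corrected protocol, about eight acid rats and eight saline-only controls, scoring stretching at every pairing. If the aversion is clear, use its variance to size the study and give ketoprofen, 1 mg/kg, 30 minutes before each acid pairing. If it stays small despite good stretching, switch to acid-depressed feeding or operant responding.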